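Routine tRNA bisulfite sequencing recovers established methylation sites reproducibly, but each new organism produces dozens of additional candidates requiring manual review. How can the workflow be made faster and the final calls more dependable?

Automate the rejection of artefacts and review only the survivors. Most extra candidates in a new organism are likely to reflect incomplete conversion or reference errors, so I'd build one fixed workflow in this order:

1. Filter poor conversion. Spike in an unmodified, structured tRNA transcript, aim for over 99% conversion, and remove reads with three or more retained Cs outside expected sites. Keep unfiltered counts so that real clusters remain visible.
2. Standardise the reference. Use mature nuclear and organellar tRNAs, merge those indistinguishable after conversion, and report ambiguous calls by family. Flag positions where expressed members mix C and T, especially 20, 20a and 20b, where TGIRT can read a modified U (probably acp3U) as C even after AlkB.
3. Sequence one untreated library per organism. This exposes sequence variants and misincorporation from other modifications. Estimate how often U reads as C at flagged positions, using families with only T there, and reject calls that don't clearly exceed that contribution.
4. Fix the thresholds. Start with 50 UMI-deduplicated reads, 10% methylation and a 5% false discovery rate against background, in at least two of three biological replicates.
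5. Rank by structural position. In animals, passing calls at 34, 38, 48 to 50 and 72 in the expected tRNAs can be accepted automatically. Flag read ends, GC-rich stems and position 32, where m3C can mimic m5C.

Tune these rules on an existing dataset, ideally with a methyltransferase knockout, then freeze them.

Because structural artefacts also replicate, the quickest experimental check is reconversion with stronger denaturation, which should reduce conversion artefacts while real sites and misread bases hold. Reserve knockdowns or mass spectrometry for important novel sites, and label the rest provisional.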